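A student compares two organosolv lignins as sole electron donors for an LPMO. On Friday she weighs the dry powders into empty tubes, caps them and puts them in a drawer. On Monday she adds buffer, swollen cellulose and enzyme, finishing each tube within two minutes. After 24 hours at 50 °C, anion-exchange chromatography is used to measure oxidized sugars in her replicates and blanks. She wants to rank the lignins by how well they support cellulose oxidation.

**Question 1. When can preparing tubes early distort this kind of assay?**

Trouble can arise when lignin is the only donor and spends a long time wet before the enzyme arrives. A warm day in buffer with cellulose can reduce the yield, and soaking followed by washing can leave a solid that supports only traces of activity.

**Question 2. Does the weekend in the drawer raise that concern?**

It does not, because the powders were dry. Each lignin first met liquid on Monday, within minutes of meeting the enzyme. Weighing ahead is ordinary good practice, and she has no reason to repeat the run or correct for the wait.

**Question 3. How should she rank the samples?**

She should sum the oxidized sugar peak areas, subtract the matching no-enzyme blank and compare the means, allowing for replicate scatter. The lignin that rises further above the no-donor control is the better donor under these conditions. Should she ever want to prepare wet mixtures early, she should test them against fresh ones, since findings on such holds are limited and vary between laboratories.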